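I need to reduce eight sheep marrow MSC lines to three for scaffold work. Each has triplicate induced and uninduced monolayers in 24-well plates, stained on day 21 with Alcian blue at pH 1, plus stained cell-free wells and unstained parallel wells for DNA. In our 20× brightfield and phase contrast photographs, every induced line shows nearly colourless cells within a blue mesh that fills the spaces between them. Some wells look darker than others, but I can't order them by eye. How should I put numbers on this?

Extract the dye and compare absorbances in the usual way. That measurement overrates a line when much of its blue is held inside cells, since the extract pools cellular stain with the matrix that cartilage needs. Your photographs show pale cells and blue material between them in all eight lines, so here the total is a reasonable measure of deposited matrix.

1. File the photographs with their well identities, as the staining pattern will be lost. Note any wells where the layer has peeled away, because missing material will lower the reading.

2. Rinse all wells identically until the washes are colourless, then drain them thoroughly.

3. Add 300 µL of 6 M guanidine hydrochloride per well, including the cell-free wells. Seal the plates and rock them overnight at room temperature. Check that the layers have released their colour.

4. Transfer 200 µL of each extract to a clear 96-well plate and read at 620 nm. Dilute any sample beyond the linear range with the same solution, and account for that dilution.

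5. Subtract the cell-free blank. For each line, calculate mean induced absorbance minus mean uninduced absorbance, and report the scatter among wells.

6. Order the lines by that difference, treating gaps smaller than the scatter as ties. You can also report absorbance per microgram of DNA from the parallel wells, which shows whether a high yield reflects more cells or more matrix per cell. Rapid growth alone is no reason to choose a line.

7. Seed the top three into scaffolds, adding a low-ranking line for comparison if you have space. At 28 days, look for safranin O staining and type II collagen protein, and check for unwanted type I collagen and mineral. Even a sound monolayer measurement is only a screen, so let those constructs settle the final choice.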